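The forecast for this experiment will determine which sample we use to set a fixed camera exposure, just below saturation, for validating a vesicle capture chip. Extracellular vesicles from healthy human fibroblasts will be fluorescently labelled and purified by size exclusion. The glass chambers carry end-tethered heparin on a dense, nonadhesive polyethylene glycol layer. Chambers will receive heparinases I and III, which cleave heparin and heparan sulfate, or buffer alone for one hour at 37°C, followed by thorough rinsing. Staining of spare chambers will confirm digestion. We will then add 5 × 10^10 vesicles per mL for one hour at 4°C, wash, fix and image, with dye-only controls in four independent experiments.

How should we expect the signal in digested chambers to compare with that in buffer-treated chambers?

The heparin is the only intended foothold on this surface, and fibroblast vesicles carry heparin-binding proteins such as fibronectin. Will enough arrive to give a clear signal? A 100 nm vesicle diffuses at about 2.5 square micrometres per second at 4°C, sampling roughly 100 micrometres of liquid in an hour. At 0.05 vesicles per cubic micrometre, up to five could reach each square micrometre, depending on chamber depth. Capturing even a tenth would be readily visible, and electrostatic binding needs no metabolic energy.

How much foothold survives digestion? Each chain is attached at one end, so any cut releases everything beyond it. A chain of perhaps 25 disaccharides should shrink to a stub of one or a few, while most heparin-binding proteins need around three to six for a good grip. Vesicles can combine several weak contacts, so some capture may persist, but both the number and the strength of contacts fall.

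Could digestion instead uncover something stickier? On cells or natural matrix, removing sugars can expose adhesive proteins. Here it exposes dense polyethylene glycol, with chains spaced a few nanometres apart, far too close for a vesicle to reach the glass. Leftover enzyme is also an unlikely source of extra binding. Three twentyfold rinses would dilute it 8,000-fold, the coating resists protein adsorption, and the cold slows whatever remains.

Might the label obscure the difference? Size exclusion removes free dye, and any vesicle-sized dye aggregates should show up in the dye-only controls. Quenching between captured vesicles would need separations below about ten nanometres, whereas even five per square micrometre leaves them hundreds of nanometres apart. Brightness should therefore follow the number bound.

Digested chambers should be clearly dimmer than buffer-treated chambers, plausibly by severalfold, though probably still above the dye-only background. I am confident about the direction and less sure of the size. Set the fixed exposure just below saturation on the buffer-treated chambers containing vesicles, and use that setting for every other chamber.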